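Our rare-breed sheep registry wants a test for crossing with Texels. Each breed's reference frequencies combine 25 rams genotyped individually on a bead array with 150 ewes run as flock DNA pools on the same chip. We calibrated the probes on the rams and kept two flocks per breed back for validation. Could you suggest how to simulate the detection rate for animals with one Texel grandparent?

Even partly pooled references can overstate Fst and detection rates, possibly through overlooked rare alleles. Calibration does not guarantee otherwise, and your validation flocks inherit the problem.

First, genotype some flocks ewe by ewe and compare pooled with individual Fst against one unchanged reference. Then, in both breeds, move frequencies of 0 and 1 inward by 0.025. Swap each frequency f for the first Beta(kf, k(1 − f)) draw that narrows the breed difference. Try k = 200, going lower until panel Fst sheds at least the measured inflation, and then simulate. This precaution remains untested on real crosses.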